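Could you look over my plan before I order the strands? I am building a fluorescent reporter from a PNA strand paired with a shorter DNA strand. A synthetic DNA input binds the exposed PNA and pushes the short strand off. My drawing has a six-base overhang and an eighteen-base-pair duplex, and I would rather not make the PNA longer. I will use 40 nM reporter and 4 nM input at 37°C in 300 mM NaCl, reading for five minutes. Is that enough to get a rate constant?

DNA displaces DNA from PNA much more slowly than all-DNA rules predict, probably in part because it must break strong PNA–DNA pairs. Under your conditions, the rate keeps rising through a ten-base overhang, or toehold, instead of leveling off near six. Even then it only approaches 10⁵ M⁻¹s⁻¹, so five minutes would catch just the early rise.

Redraw the reporter with ten toehold bases and fourteen base pairs, provided that duplex stays stable at 37°C. Each toehold base is worth up to about twofold in speed, whereas modest duplex shortening matters little. Avoid purine-rich or self-complementary PNA.

With reporter concentration R in excess, 90% signal takes t90 ≈ 2.3/(kR). Your 40 nM gives about 10 minutes at an optimistic 10⁵ M⁻¹s⁻¹ and 32 minutes at a cautious 3 × 10⁴. Read every 20 seconds for at least an hour.

Fit F(t) = F₀ + A[1 − exp(−k_obs·t)] and calculate k = k_obs/R. Confirm the endpoint separately with excess-reporter samples left much longer. These estimates rest on one sequence family, so let your measured rate set the final schedule.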